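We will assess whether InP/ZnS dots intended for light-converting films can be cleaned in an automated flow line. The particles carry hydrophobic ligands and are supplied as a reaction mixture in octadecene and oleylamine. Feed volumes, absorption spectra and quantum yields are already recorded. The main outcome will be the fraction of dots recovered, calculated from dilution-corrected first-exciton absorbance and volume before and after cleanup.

A hasty recovery figure obtained by loading in ethanol could blame the material for a solvent error, since precipitated dots do not adhere unaided. We will load with methanol onto nonporous, octadecyl-silanized glass beads, letting the immiscible oil coat them and retain the dots. Taking VE as the volume clearing 99.5% of a dye pulse, we will wash with 2 VE of methanol, only then with 0.5 VE of the stronger extractant ethanol, and elute with hexane. Because InP/ZnS is untested, a shaken vial must first show fluorescent coated beads.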